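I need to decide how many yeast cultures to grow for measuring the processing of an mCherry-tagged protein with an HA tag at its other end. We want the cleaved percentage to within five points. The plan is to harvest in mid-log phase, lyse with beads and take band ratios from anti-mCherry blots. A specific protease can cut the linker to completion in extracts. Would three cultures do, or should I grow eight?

Extra cultures shrink random scatter, but every one would pass through the same comparison of a fragment with a full-length protein. A method that consistently favours one form repeats its error in each replicate, and averaging just makes the wrong number more convincing. If it slights my free mCherry, I could get tight error bars around 10% when half the protein is processed.

For mCherry–YFP reporters, the anti-mCherry estimate can be a fifth to a ninth of the estimate from the opposite half. Support is limited, and the transfer explanation is untested. I can only suspect the same of this yeast fusion, but an error that large would swamp my five-point target.

I will therefore run a three-culture pilot, probing for both mCherry and HA. On the same membrane I will load equal amounts of uncleaved and fully cleaved fusion, using a linker mutant for the former. Their product-to-precursor signal ratio is k, and each culture's corrected fraction is P/(P + kU), with P its product signal and U its uncleaved signal. If k is near 1 and HA agrees, plain ratios will serve. Otherwise I will resolve the discrepancy first, and choose the number of cultures from the scatter of the corrected values.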